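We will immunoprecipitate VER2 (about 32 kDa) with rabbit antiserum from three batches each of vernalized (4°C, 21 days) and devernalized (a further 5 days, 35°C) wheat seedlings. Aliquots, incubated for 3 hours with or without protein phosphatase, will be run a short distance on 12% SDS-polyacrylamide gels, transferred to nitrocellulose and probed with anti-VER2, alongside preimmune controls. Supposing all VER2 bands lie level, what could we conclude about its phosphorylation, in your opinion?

The phosphatase-shift method was established on proteins that happen to migrate differently when phosphorylated, often at several sites, and on gels run far enough to show it. It relies on both conditions, and your design guarantees neither. A phosphate adds only 80 Da, about a quarter of a percent of VER2's mass, so any visible shift comes mainly from altered SDS binding or conformation. Many phosphoproteins do not shift at all.

The short run is therefore a serious limitation. A 12% gel suits a 32 kDa protein, but an apparent shift of 0.5–1 kDa would, as a rough estimate, amount to only a few tenths of a millimetre after 2–3 cm of migration. That is less than the thickness of a typical blot band. Vernalized VER2 could be fully phosphorylated and still lie level with the devernalized and phosphatase-treated protein, in all three batches.

The comparison also assumes that the untreated aliquot keeps its phosphate while the treated one loses it. Wheat phosphatases carried over on the beads could strip the control during three hours, although good washing and inhibitors make this the lesser concern. Preimmune lanes help identify antibody chains and nonspecific bands, but cannot show that the enzyme worked or that the gel could resolve a shift.

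Level bands would tell you only that no mobility difference was resolved under these conditions. You could not conclude that VER2 is unphosphorylated, or that its phosphorylation is unchanged by devernalization. I would rerun the samples on a long gel, taking the 25 kDa marker near the bottom, and on a Phos-tag gel. Include inhibitors during extraction, a phosphatase-plus-inhibitor lane and a known phosphoprotein control. A slower band that collapses with phosphatase would support phosphorylation. If the bands still lie level, use phosphopeptide mass spectrometry before arguing for its absence.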